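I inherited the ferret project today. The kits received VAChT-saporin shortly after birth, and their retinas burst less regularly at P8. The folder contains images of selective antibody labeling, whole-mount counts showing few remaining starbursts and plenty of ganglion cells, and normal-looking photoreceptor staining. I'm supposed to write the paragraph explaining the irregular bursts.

Nobody counted horizontal cells. They could be as depleted as the starbursts with every image here looking the same, since fixed-tissue labeling doesn't establish what a conjugate kills. That may not happen with our regimen, so I need to look.

I'll stain vertical P8 sections for calretinin and ChAT, inspect all layers, and count horizontal cells separately at the outer edge of the inner nuclear layer. Then I'll compare 1 − (treated density / control density) across classes at matching eccentricities. Until then, my paragraph can only say that treatment changed bursting.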